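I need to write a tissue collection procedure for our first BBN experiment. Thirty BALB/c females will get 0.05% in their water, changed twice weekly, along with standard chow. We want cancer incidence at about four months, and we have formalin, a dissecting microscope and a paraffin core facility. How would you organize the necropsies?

Best answer. Your dissection list will decide which cancers can ever be counted. It's tempting to choose it from the carcinogen's reputation, but the target organ can differ between hosts, and discarded tissue can't correct the mistake.

For BBN, reputation says to take the bladder. In your mice that would show cancer in a fifth at most, and make early deaths look like poisoning.

For reasons still unknown, BALB/c females on this regimen mainly get carcinoma of the renal pelvis or ureter, reaching around 85–90% of evaluable mice by 17–20 weeks. It's the first thing to suspect when one wastes or dies. Aim for week 17, but have fixative ready much earlier. From every mouse, even one found dead, take both kidneys, both ureters along their whole length, and the bladder. Section the pelves and ureters whatever their appearance, and use untreated mice for normal tissue. Report upper tract and bladder incidence separately, counting bilateral cases once.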